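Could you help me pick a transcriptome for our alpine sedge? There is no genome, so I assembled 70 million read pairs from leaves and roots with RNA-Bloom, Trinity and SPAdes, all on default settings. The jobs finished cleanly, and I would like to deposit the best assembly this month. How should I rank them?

Most people would keep the best RSEM-EVAL score. However, that score follows completeness and forgives heavy duplication and misassembly despite penalizing size. TransRate forgives fragmentation instead and can reverse the order, so either alone largely predetermines your winner.

Run both with identical reads and length cutoffs. Labs report mixed results, so check whether yours agree. If they conflict, shortlist by complete BUSCOs and proteins nearly covered by one contig. Among similarly complete candidates, keep the one lowest in duplicated BUSCOs and uncovered bases. Report both scores and that trade-off.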